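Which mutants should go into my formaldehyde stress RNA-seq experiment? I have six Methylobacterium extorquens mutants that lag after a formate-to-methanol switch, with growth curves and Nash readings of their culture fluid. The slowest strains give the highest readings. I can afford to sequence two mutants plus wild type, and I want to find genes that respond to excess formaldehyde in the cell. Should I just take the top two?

High readings in culture fluid arise either when overloaded cells overflow or when cells lose metabolites too readily. Both can accompany lag, so your top two could have normal internal formaldehyde.

Before choosing, start all strains, including wild type, on methanol near OD600 0.2. Every two to three hours, plate for viability, bead-beat the drained pellet from 5 mL, and run Purpald on the lysate. Multiply that concentration by resuspension volume divided by total cell volume. Sequence mutants whose internal levels exceed wild type's as viability declines, remembering that this pattern only suggests toxicity.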